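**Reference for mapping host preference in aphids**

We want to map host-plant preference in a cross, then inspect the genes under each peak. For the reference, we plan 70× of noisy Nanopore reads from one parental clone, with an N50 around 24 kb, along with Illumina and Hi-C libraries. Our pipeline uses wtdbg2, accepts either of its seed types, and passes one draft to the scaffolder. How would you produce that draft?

**Accepted answer**

Most people would ask whether Nanopore contigs alone can give you chromosome coordinates, but your Hi-C library is there to supply those.

The less obvious issue is that you have two ways of reading the same imperfect data, feeding a step that takes one input. That invites a contest. But an overall winner needn't win everywhere, and wherever the runner-up did better, its work is thrown out with it.

For wtdbg2, the contestants are ordinary and homopolymer-compressed k-mers. They probably recognise different overlaps between reads, and the resulting drafts can have different genes missing and different breakpoints. Hi-C orders contigs but adds no sequence, so a mapped interval could look finished while lacking your best candidate.

Build both (`-x ont -p 0 -k 17` and `-x ont -p 19 -k 0`), because together they can yield a fuller, less fragmented reference than either alone. Go past the BUSCO summaries to the full tables, and count the genes complete only in the lower scorer. Align the drafts as well, to see whether one continues where the other stops.

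If they complement each other, use quickmerge with the more complete draft as query, `-ml 10000`, and an anchor cutoff near the other's N50. Evidence for the benefit is thin, so put a Flye assembly in the comparison too. With all candidates equally polished, choose the merge if it leads on genes and contiguity without excess length or duplicated BUSCOs.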